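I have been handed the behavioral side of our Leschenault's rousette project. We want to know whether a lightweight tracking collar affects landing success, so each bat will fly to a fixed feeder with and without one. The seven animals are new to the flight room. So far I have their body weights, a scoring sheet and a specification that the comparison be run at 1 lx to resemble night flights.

I need dependable baseline landings before a collar effect can mean anything. My instinct is to practice at 1 lx throughout, but that assumes the bats can learn wherever they can perform. Their relatives, Egyptian fruit bats, may fail to learn a perch location in light that is adequate once they know it. Vision probably supplies the map.

My animals also have large eyes and click sonar, so I will start them, uncollared, at about 28 lx. They can explore until they find the feeder, with screened food elsewhere to control odor. Then I will vary releases, give three minutes of rest after landings, and wait for 80% success on two successive days. Only then will I dim to 1 lx and train back to that level, accepting landings after circling. Collars come last.

I must mark the feeder's position, because an accidental nudge could masquerade as a collar effect.

The evidence is slight and concerns another species. I will follow my first animals' daily scores through both stages before booking the comparison.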